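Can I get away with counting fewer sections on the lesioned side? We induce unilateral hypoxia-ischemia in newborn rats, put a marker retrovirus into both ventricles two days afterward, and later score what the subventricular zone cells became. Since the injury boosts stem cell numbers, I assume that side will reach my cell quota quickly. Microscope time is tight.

**Best answer:** Budget extra sections for the lesioned side. Your virus mostly marks dividing progenitors, and their acute loss probably outweighs the expansion of the rare stem cells, leaving fewer cells labeled.

The evidence is narrow, so check a few brains 48 hours after injection. Divide the lesioned side's labeled count by the opposite side's to get R, then multiply your lesioned sampling by about 1/R. At the final harvest, give counts from equivalent sampling alongside fate percentages, because a bigger share of a smaller population can still be fewer cells.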